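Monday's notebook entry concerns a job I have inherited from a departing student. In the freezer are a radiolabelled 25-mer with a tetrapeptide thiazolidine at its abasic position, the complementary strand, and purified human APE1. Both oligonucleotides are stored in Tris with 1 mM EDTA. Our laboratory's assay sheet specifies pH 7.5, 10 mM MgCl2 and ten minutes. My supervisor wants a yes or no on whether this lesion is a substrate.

Following the sheet would probably give me a misleading no, even with micromolar enzyme. This type of lesion needs low magnesium and patience, so I'll add a second condition: 0.1 mM MgCl2 in 30 mM HEPES-NaOH, pH 6.8.

That makes the storage buffer important. One microlitre in a 10 µl reaction brings 0.1 mM EDTA, enough to take essentially all my magnesium. I'll desalt both strands first.

For each reaction, I'll anneal 60 fmol of labelled strand with 200 fmol of complement for ten minutes at 4°C, immediately beforehand. My enzyme series will span 0.1–600 nM at 30°C, with six time points through 40 minutes. I anticipate a plateau by about 20 nM, after which I'll prolong the reaction.

What would convince me? The adduct's share of lane signal must fall faster than in enzyme-free and EDTA tubes. A 3′-labelled version must also give a fragment that lags behind the ordinary abasic product, showing retained peptide.

A no requires failure in both buffers despite abundant enzyme, extended incubation and a cleaved abasic control. Either answer gets its buffer written beside it.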